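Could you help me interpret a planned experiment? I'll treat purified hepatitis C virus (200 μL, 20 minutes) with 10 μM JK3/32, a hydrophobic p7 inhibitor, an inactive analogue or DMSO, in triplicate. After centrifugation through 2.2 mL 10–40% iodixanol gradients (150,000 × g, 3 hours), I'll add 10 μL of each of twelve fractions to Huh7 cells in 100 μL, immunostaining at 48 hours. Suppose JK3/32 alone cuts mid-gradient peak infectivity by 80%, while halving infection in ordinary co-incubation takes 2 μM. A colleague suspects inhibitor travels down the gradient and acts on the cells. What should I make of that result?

Your colleague's idea can be sized up by following the inhibitor. You load 200 μL at 10 μM, which is 2 nmol. A free molecule this small barely sediments and diffuses only a few millimetres in three hours, so it should mostly stay near the top, with some lost to the tube wall. Being hydrophobic, however, it could ride down on virions or associated lipoproteins, so I wouldn't assume that the peak is drug-free.

Take the worst case, in which all 2 nmol lands in one 200 μL fraction. That restores 10 μM, and adding 10 μL to 100 μL gives about 0.9 μM on the cells. With half-inhibition at 2 μM and an ordinary dose-response slope, that would remove roughly 30% of infection, whereas 80% needs about 8 μM. Even spreading through the gradient would give only about 0.08 μM. Cells might concentrate the compound over 48 hours, but uptake also contributes to your co-incubation figure, provided exposure and serum are comparable. Carryover falls about ninefold short even under the most generous assumption.

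The virus could also go elsewhere. If treatment changed its density or aggregated it, the peak could shrink without any loss of infectivity per particle. Moving four-fifths of it would be a large physical effect for one compound when its analogue does nothing, and your twelve fractions would reveal a displaced peak. Summing their infectivity and measuring HCV RNA across them would also expose losses to the wall or pellet.

I would read the result as JK3/32 acting on the virus particles, with an effect that persists through separation. Inhibitor acting on the cells cannot plausibly account for 80%. An unchanged RNA profile would confirm that the particles are present but less infectious. That fits a role for virion p7, although naming the target would take a resistant p7 variant or direct binding evidence.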